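The TDH3 promoter is among yeast's strongest, yet I read that it can be a poor way to express the receptor that triggers destruction of a tagged protein. More target can survive than with moderate expression, possibly because surplus receptors occupy target and degradation machinery separately.

Then there is frozen shrimp digestive gland, which sheds its nuclei as it thaws in buffer. Adding the usual detergent to help can wreck them, probably because they are already unprotected. In both cases, extra effort meant as insurance reduces the return.

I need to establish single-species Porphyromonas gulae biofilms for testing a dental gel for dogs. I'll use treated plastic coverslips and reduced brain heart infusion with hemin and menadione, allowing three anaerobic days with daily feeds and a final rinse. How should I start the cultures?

My own insurance would be a thick inoculum, and it could backfire too. Cells would stand where the receptor and detergent do, with attached growth as the return. I could end up with thin films and blame the plastic. I can't leave cells out as one can detergent, so the yeast remedy of comparing levels fits better.

The closely related P. gingivalis can make less biofilm, or none, from dense inocula, whereas an A600 of 0.01 works. That trend is unexplained and lightly documented, so I can only suspect it in P. gulae. I'll make 0.01 my tentative default within a series of 0.003, 0.01, 0.03, 0.1 and 0.3, repeat with three independent cultures, and choose by blank-corrected crystal violet after rinsing.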